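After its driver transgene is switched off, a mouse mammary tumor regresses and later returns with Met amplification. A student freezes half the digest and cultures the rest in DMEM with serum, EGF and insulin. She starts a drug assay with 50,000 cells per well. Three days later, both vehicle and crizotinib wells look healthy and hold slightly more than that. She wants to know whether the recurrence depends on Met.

Question 1. Do the similar counts demonstrate resistance?

They do not. Doublings equal log2(final count/starting count), which is near zero for her controls, so there was almost no proliferation to inhibit. Met-amplified cells can still require the ligand HGF, and her supplements may not replace what the tumor's stroma provided.

Question 2. What should she do with the frozen digest?

She should thaw it directly into her medium plus 250 ng/mL HGF, keeping a smaller portion without. Starting afresh matters because the first culture may have lost amplified cells. After verifying amplification by qPCR, she should repeat the three-day assay with vehicle, HGF alone, 500 nM crizotinib alone, and both together, alongside a non-amplified line.

Question 3. What outcome would support ligand-dependent Met signaling, and is it assured?

HGF should increase doublings and phospho-Met, and crizotinib should reverse both increases. This is not assured, because direct evidence is scarce and laboratories report differing outcomes. She must check whether HGF actually restores growth, and seek another cause if it does not.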